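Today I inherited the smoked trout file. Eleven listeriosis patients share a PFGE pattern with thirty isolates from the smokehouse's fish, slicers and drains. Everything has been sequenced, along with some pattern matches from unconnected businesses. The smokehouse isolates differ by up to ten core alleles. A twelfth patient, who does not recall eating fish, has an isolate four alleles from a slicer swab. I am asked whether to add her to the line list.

Four alleles passes the usual cutoff of seven, but I can't include her on that. The same lineage could live at another producer and be closer to this swab than the smokehouse isolates are to one another. UPGMA could pull her in too, since it assumes equal evolutionary rates.

I need to see where her isolate branches. I'll merge assembly-based and assembly-free core calls, since the latter alone can misplace close outsiders, and skip missing loci pairwise. Then I'll build a neighbor-joining tree, which permits unequal rates, rooted on the same sequence type with a different pattern. Does she fall within the clade of smokehouse isolates and linked patients?

Either way, I'll confirm with whole-genome MLST and look at the reads if the trees conflict. The evidence for these settings is slim, so I'll verify that the unconnected businesses land outside. If she does too, I'll list the variants separating her isolate from every member, and weigh those with her food history and the traceback before answering.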